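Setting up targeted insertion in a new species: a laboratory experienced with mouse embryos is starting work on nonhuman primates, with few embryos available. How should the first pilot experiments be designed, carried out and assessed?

Start with one easily scored reporter, such as an ACTB fusion, and inject zygotes. In cynomolgus embryos, knock-in tends to fall at two cells and further at four, so don't copy mouse 2-cell timing or wait for genome activation.

- With ethical approval in place, establish reliable ICSI and blastocyst culture.
- Sequence the parents' target sites, and validate guide and donor in that species' cells.
- Begin with pronuclear-stage cytoplasmic injection, around 100 ng/µl Cas9 mRNA, 50 ng/µl guide and 50 to 100 ng/µl HMEJ plasmid or 100 ng/µl linear donor.
- The best stage may vary with species and donor. If embryos allow, compare one later stage using siblings, accumulating 10 to 15 per group plus a few uninjected controls. This reveals only large differences.
- Score development, fluorescence and mosaicism, then genotype every embryo for both junctions and indels.

If cutting is poor, try Cas9 protein. If indels dominate, change donor or try transient POLQ knockdown with CasRx to reduce competing end joining, though its safety beyond culture is unknown in monkeys. Reproduce correct insertion across two collections before any transfers.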